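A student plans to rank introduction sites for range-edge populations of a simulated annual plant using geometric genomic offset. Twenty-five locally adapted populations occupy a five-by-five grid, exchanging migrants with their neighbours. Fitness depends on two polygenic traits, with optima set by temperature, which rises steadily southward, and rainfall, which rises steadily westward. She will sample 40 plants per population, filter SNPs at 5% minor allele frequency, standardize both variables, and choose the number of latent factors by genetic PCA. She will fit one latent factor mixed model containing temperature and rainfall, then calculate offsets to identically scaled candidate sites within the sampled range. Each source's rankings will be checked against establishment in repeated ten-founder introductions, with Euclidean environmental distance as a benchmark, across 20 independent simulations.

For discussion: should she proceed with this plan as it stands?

With migration between neighbours, neutral ancestry will tend to vary along the same two axes as temperature and rainfall. The leading genetic principal components may therefore resemble the environmental gradients, and the model may struggle to separate adaptation from drift. It could absorb some adaptive signal into the latent factors or assign environmental effects to neutral SNPs. That would be serious if she were identifying causal loci.

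Her aim, however, is to rank sites. Geometric offset is essentially a squared environmental distance weighted by the estimated SNP effects, so shrinking or inflating those effects uniformly leaves the ranking unchanged. Trouble requires distortion of the relative weights or of the cross term between the variables. Here the gradients are perpendicular on a square grid, so the predictors are uncorrelated and neither is obviously more confounded with ancestry. Both are causal and are fitted together. Uneven distortion could still arise in individual runs, but comparison with establishment across 20 simulations would reveal its cost.

Scaling and extrapolation pose little risk, since candidate sites use the same transformation and lie within the sampled range, even though the sources are at its edge. The frequency filter may remove some alleles confined to edge populations, but with 1,000 plants and polygenic traits, common variants should capture the main clines. Ten-founder introductions will sometimes fail by chance, which repeated introductions allow for, and their outcomes provide a test independent of the fitted model.

Finally, Euclidean distance may perform just as well as offset if the two traits experience similar selection. That would be an informative result, showing that genomic weighting adds little in this landscape, and her benchmark is there to detect it.

She should proceed as planned. I am fairly confident that the overlap between ancestry and environment poses only a modest risk to these rankings, and that her direct check against establishment would expose a failure before it misled her.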